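A biochemist would naturally assume that fully active enzymes make the best assay. But when variants of the protein APC are ranked by how well they stimulate tagging of β-catenin, much of the substrate gets tagged without APC, and the variants look alike. Partly inhibiting the kinase GSK3 spreads them out. Differences need room to show.

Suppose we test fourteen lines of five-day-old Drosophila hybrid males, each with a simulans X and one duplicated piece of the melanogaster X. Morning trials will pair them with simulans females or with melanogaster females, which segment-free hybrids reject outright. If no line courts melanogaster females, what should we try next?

Here too the control sits against the end of the scale, where unequal activities give equal readings.

| Role | Tagging assay | Courtship screen |
|---|---|---|
| Things compared | APC variants | Segments |
| Overpowering condition | Fully active kinases | Pure melanogaster females |
| Limit | Substrate runs out | Every male refuses |
| False verdict | Variants are alike | No segment matters |

A segment can shift preference without defeating rejection, probably because several cues each suffice to repel the male. The biochemist turns down an enzyme, whereas we must change the female.

- Try F1 hybrid females, which carry the melanogaster pheromone but are courted by segment-free hybrids roughly a third of the time.
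- Confirm that hybrids with the whole melanogaster X prefer them to simulans females.
- Give half of each line F1 females and half simulans females, and seek lines favouring F1.
- Compare the two targets within each line. Duplication carriers court simulans females less than half as often as segment-free males, so that control makes ordinary lines look shifted.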